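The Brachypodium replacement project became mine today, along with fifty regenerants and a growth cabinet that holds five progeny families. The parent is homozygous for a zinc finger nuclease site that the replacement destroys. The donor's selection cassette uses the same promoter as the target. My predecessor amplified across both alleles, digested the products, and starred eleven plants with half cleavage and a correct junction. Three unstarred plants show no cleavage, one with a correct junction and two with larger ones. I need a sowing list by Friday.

What would have to be true for a star to mean replacement? The junction would have to sit at the target, in cells that make gametes. Neither assay shows that. With this promoter on board, rearranged donor can supply the junction from anywhere in the genome, and patchy end joining can supply the half digest.

The uncleaved plants tell me more. Both sites are gone, so the nuclease probably worked hard and early, when a replacement could enter the germline. I cannot reject the larger junctions, because recombination at one end and end joining at the other can produce them.

My list is therefore those three, followed by two starred plants. First I will confirm that the parental control cut completely and map the primers across the entire donor.

This is a bet on slender evidence, since resistance could be mutation alone. Twelve selfed offspring give a 97% chance of finding a homozygote from a nonchimeric heterozygote. I will look for junction-positive seedlings without the original allele, sequence across their target, and verify both ends by blot and long-range PCR.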